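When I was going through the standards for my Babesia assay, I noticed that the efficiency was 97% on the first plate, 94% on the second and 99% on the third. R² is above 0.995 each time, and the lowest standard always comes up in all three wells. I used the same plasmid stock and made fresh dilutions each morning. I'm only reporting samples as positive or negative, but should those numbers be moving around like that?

Yes, that's normal variation, and your assay is performing well. All three efficiencies sit comfortably within the usual 90 to 110% range. They correspond to slopes of about 3.35 to 3.47 cycles per tenfold dilution, a difference that small pipetting variations in fresh dilutions easily explain.

For positive or negative calls, what matters is that your lowest standard comes up consistently, which it does, and that your no-template controls and extraction blanks stay negative. You don't even need a full curve on every plate, as a low positive control alongside those negatives will do.

Carry on as you are, and log that control's Cq using the same threshold each time. I'd only investigate if it began dropping out or drifted by more than a cycle or so over successive runs.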